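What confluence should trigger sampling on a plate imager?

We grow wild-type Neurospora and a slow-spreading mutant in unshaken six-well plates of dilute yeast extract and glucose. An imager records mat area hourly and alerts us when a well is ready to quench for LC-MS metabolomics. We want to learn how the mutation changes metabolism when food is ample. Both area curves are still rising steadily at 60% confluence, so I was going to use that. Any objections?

Your camera cannot see what is left to eat. Each well is a small batch culture, and hyphae can go on growing after free amino acids are exhausted, possibly on reserves. In shallow broth, some filamentous microbes consume half by 20% coverage. At 60%, you might be measuring how each strain handles shortage.

Calibrate the alert chemically for each strain. Hold the medium batch and fill volume constant, leave some wells uninoculated, and sacrifice others between 10% and 80% confluence. Filter the medium, precipitate protein, and quantify free amino acids against standards on your LC-MS, with a separate ammonium assay. The fraction left is the spent concentration divided by the uninoculated concentration. Set the trigger where about half or more survives. If another nutrient disappears first, follow that instead.

When quenching, freeze medium from every well and assay it, since inocula vary. Exclude wells outside a range chosen beforehand, check that the strains have similar residual levels, and report them. Keeping 40–70% is an untested starting rule, so compare a few earlier wells too.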